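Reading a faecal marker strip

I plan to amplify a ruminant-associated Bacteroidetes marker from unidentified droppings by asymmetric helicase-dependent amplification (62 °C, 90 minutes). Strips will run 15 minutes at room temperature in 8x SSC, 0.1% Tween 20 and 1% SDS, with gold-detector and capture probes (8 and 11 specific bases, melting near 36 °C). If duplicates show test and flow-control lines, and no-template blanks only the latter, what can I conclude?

If this result were wrong despite clean controls, the cause would have to be something in the samples that the blanks lack. One candidate is related Bacteroidetes DNA binding the probes, since high salt and a run roughly 15 °C below their melting temperature sound permissive. However, probes this short tolerate mismatches poorly. One internal mismatch in 8 or 11 bases typically costs roughly 10 °C or more, and several would prevent stable binding. A false line also requires the sequence to amplify with both primers at 62 °C and then bind both probes. A nearly identical relative might manage that, but loosely related sequences and primer artefacts are very unlikely to.

The other candidate is real marker from the wrong source, such as cattle manure on the ground or carry-over during extraction, which no-template blanks cannot see. That would matter for weathered droppings from grazed pasture, but ruminant faeces carry abundant marker, and nothing you describe makes contamination the likelier explanation. Sampling the interior of a dropping keeps this risk small.

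You can conclude that the ruminant-associated marker was detected and that the droppings most likely came from a ruminant. The flow-control lines show that the strips ran properly, and the blanks argue against reagent contamination. I would keep the hybridisation conditions as planned. The result is qualitative, and it won't distinguish deer from sheep or cattle.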